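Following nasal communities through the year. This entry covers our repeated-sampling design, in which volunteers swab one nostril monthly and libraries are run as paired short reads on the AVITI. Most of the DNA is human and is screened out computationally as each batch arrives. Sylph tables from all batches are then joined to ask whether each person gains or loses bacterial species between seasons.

A quick plot could mistake a pipeline update for a seasonal collapse. Very-sensitive-local, unpaired Bowtie2 can erase about two-thirds of detected species, even from cleaned reads, while viral simulations and overall composition look fine.

1. Secure the input reads, so every month can be reprocessed.
2. Filter all visits against T2T-CHM13 using default end-to-end alignment and, separately, `--very-sensitive-local` with unpaired mates. Require both mates to survive, so only alignment differs.
3. Profile identically and record 1 − (sensitive count / default count), Shannon diversity and evenness. Evidence for the drop's size is narrow, so this measurement is the priority.
4. Model depletion with filter fixed and sample random, because each swab appears twice.
5. Inspect several survivors' nucleotide identity estimates, because decreases hint at bacterial loss and increases at reduced human interference.
6. Realign discarded reads to bacterial and human genomes, because lost species may have been false calls.
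7. Report seasonal trends under each filter, because neither is known to be right.
8. Release the sensitive version, because it reduces human carryover, although anonymity remains unproven.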